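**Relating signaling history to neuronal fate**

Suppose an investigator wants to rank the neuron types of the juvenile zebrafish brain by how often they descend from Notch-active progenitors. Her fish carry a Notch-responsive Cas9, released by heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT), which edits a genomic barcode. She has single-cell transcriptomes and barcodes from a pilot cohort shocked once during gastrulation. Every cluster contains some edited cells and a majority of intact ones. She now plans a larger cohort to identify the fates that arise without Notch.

An intact barcode says little about signaling unless Cas9 was unlocked. One shock leaves about four fifths of brain barcodes unedited, probably because a brief burst of CreERT2 recombines few cells. Three well-separated shocks do scarcely better. Her apparently Notch-independent neurons may simply have escaped induction.

The next cohort therefore needs dense pulsing in continuous 10 µM 4-OHT, which can shrink the intact share to about a fifth with little survival cost. Embryos receive 35 minutes at 37°C at 8 hours post-fertilization (hpf), followed by drug overnight. From 24 hpf they sit singly in PCR tubes holding 100 µl of drug solution. A thermocycler, its lid unheated, alternates 25 minutes at 37°C with 45 minutes at 28.5°C sixteen times, with fresh solution after the fourth round. Near 48 hpf, embryos spend four hours in dishes of drug before washing.

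Because support for this schedule is limited, she should verify editing and survival against single-shock siblings. Cycling also enlarges deletions, so the unmappable fraction belongs beside her ranking. Identical edits can arise independently and do not establish clones.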